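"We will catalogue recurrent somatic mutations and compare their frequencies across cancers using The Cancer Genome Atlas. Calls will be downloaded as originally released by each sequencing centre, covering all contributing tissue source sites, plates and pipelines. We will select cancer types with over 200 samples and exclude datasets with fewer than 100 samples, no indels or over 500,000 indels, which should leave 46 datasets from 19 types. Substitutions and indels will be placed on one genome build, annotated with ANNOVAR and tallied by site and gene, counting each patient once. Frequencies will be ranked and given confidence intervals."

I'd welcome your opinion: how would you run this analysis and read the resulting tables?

Each call carries the history of its DNA. Whole-genome amplification, used for some TCGA samples, introduces errors and chimeras. Acoustic shearing can oxidise guanine, producing false G-to-T changes. Capture baits cover genes unevenly, PCR slips in repeats, and each centre's pipeline treats the resulting reads differently, especially for indels.

These errors favour particular sequences, so they can recur at identical sites. Because plates and centres are entangled with cancer type, they can also look cancer-specific. An artefact in 20 samples on one plate gives a 5% hotspot among 400 patients, outranking most real ones. Your indel limits remove only extreme datasets, and neither counting patients once nor confidence intervals corrects this bias.

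As planned, expect strong drivers such as BRAF V600E and KRAS G12 to appear alongside technical recurrences, with indel rankings and modest differences between cancers particularly unreliable. I would use uniformly processed calls, such as MC3, with oxidation and panel-of-normals filters, exclude or separate amplified samples, and use adequately covered patients as denominators. Then tabulate each recurrent call by plate, centre and source site within each cancer, since recalling cannot undo DNA damage. Treat batch-clustered calls as suspect until the reads or independent data support them.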